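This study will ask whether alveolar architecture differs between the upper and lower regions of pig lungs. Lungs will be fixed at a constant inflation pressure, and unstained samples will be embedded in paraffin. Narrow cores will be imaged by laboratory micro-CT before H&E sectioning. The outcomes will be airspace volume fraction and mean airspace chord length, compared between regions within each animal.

We will scan the cores in paraffin as planned. Inadequate contrast is a concern for fine detail in liver, where freeze-drying visibly reveals sinusoids that unoptimized wax scans miss, and where uneven results between labs call for a paraffin pilot first. Our target is alveolar architecture, which laboratory micro-CT resolves in unstained paraffin, so that concern does not apply.

Cores will be taken at randomly chosen sites within each region and processed identically. All will be scanned at the same pixel size and reconstructed with the same drift correction and phase retrieval settings. An analyst unaware of region will segment tissue from wax-filled airspace, excluding large airways, vessels, bubbles and damaged edges. Matching H&E sections will provide the routine check on segmentation.

Airspace fraction will be airspace voxels divided by all analyzed voxels. Chord lengths will be measured along randomly oriented test lines. We will average cores within each region and report paired differences with 95% confidence intervals, treating the pig as the unit. Standard paraffin preparation will be used throughout.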